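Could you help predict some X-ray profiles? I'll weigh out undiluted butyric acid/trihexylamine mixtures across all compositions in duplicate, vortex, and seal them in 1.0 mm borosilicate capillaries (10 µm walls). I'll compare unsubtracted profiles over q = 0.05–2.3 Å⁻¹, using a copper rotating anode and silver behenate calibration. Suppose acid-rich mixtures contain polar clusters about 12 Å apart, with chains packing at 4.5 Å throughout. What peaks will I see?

Let's convert the distances first, using q ≈ 2π/d. A 12 Å cluster spacing gives about 0.52 Å⁻¹, and 4.5 Å chain packing gives about 1.40 Å⁻¹. Both sit comfortably inside our window. We also need contrast to see the clusters, and we have it, because oxygen-rich carboxyl and carboxylate groups are more electron dense than the surrounding alkyl chains.

Since we aren't subtracting anything, we should ask what the glass adds. Borosilicate has a broad halo around 1.5–1.7 Å⁻¹, close to our chain peak. Through the center, though, the beam crosses 20 µm of glass and about 1,000 µm of liquid. With densities near 2.2 and 0.85 g/cm³, the glass is roughly 5% of the liquid's mass, or 10% if we illuminate the whole tube. It scatters somewhat more per gram, but it would need to rival the liquid to create a dominant feature. We should get only a modest background, perhaps a slight high-q shoulder or a small shift of the chain maximum. Glass has no peak near 0.5 Å⁻¹, and similar capillaries cannot produce a feature that grows systematically with acid content. Air and beamstop scatter may lift the lowest angles, but that smooth rise won't resemble a cluster peak either.

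So we expect two broad liquid peaks in the acid-rich mixtures: a strong one near 1.4 Å⁻¹ (2θ about 20° with copper radiation) and a prepeak, probably weaker, near 0.5 Å⁻¹ (about 7.4°). The chain peak persists across the series, while the cluster prepeak fades toward the amine-rich end and may shift as the spacing changes. The neat liquids may have their own weaker low-q humps, notably from hydrogen-bonded acid dimers. Unsubtracted profiles are adequate for these positions and trends, though precise widths or areas would need an empty-capillary correction.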